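You might think that when a senescence stain vanishes, the senescent cells have gone. But a day of bafilomycin can nearly abolish staining a week later in cells that otherwise still look senescent, probably by disabling the lysosomal enzyme that makes the colour.

Or take DNA packaging, judged by how well a polymer keeps a fluorescent dye away from DNA. Some polymers dim the dye themselves, so packaging looks more complete than it is. Each treatment tampers with its own witness.

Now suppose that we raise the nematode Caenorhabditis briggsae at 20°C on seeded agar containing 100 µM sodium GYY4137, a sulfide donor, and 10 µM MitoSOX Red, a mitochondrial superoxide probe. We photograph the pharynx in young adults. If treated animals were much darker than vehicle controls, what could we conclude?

Notice that treatment and detector sit together for days, and a spoiled detector reads low whatever the biology. Our donor stands where bafilomycin and the polymer stood, so we could be crediting it with antioxidant activity it lacks.

On C. elegans plates, limited evidence indicates that this very mixture quenches MitoSOX, by unknown chemistry. Suspect it here too. A matched blank helps with the polymer, but cannot restore probe that an animal never received.

So compare dye with and without donor on worm-free plates, and in buffer with a superoxide source. Then pilot treating without dye, washing three times in M9 buffer, and staining on donor-free plates with 10 µM MitoSOX.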